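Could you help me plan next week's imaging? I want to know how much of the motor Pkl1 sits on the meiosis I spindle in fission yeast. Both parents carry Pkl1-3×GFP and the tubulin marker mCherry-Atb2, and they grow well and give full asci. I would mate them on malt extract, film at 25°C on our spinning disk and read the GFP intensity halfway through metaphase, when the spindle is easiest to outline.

Take your reading earlier. In fission yeast meiosis I, this fusion gives an abnormally long metaphase on an abnormally short spindle, despite healthy growth, spore numbers and mitotic spindle dynamics. Assembly looks normal, so aim there.

First record about 20 of your zygotes and 20 without the Pkl1 tag, keeping the medium and tubulin marker the same. Acquire stacks once a minute for 180–240 minutes. Compare spindle length and time spent in assembly, the metaphase plateau and anaphase, each on its own. Note any collapse, and expect microtubule protrusions from almost all tagged anaphase spindles.

If assembly matches in your hands, take the frame one minute before the plateau. Make sum projections, subtract background in each channel and divide integrated spindle GFP by integrated tubulin signal. This adjusts for the amount of microtubule.

*"So will that definitely give me the level normal Pkl1 would have?"*

No. It avoids the distorted phase, but a spindle could assemble normally with more or less motor than usual. Use the early frame, and report the ratio as the level of Pkl1-3×GFP.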